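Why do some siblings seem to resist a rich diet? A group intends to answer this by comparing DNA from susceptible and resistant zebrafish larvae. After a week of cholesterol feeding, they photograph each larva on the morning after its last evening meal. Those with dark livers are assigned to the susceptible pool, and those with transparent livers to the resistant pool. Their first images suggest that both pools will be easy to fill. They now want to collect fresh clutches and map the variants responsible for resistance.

The mapping can only be as good as the labels, so begin with how a larva comes to look transparent. Livers darken when lipid droplets scatter transmitted light. After cholesterol feeding, that darkening continues to develop through about two days without food. A transparent larva may thus be a nonresponder or a responder examined too soon.

Let p be the fraction that respond and s the chance that a responder looks dark when scored. Assuming nonresponders stay clear, the fraction of the clear pool that is mislabeled is p(1 − s) / [p(1 − s) + (1 − p)].

Within a day of eating, roughly a quarter to a third of responders can look clear. If p were 0.9 and s were 0.7, nearly three quarters of the supposedly resistant pool would be susceptible. Deeper sequencing cannot repair that. The remedy is to bring s close to one by fasting for about 48 hours before sorting.

1. Supply 4% cholesterol by weight twice daily from day 6, keeping sibling controls on matching unsupplemented food.
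2. After the morning meal on day 13, move everyone into clean water and offer nothing more.
3. At the same hour on day 15, image under anesthesia without changing lighting, exposure or white balance.
4. Record a visual score and the ratio of mean liver gray value to that of adjacent muscle. Lower means darker.
5. Verify that equally fasted controls are clear, as starvation can itself cause fatty liver, and stain a subset with Oil Red O.
6. Only then assign the pools, expecting far fewer clear larvae and possibly too few to map.

The timing is not firmly established for every strain. Before collecting DNA, follow separately housed larvae at 0, 24 and 48 hours and use the time giving the greatest contrast between diets. Name the mapped trait as fasting-associated steatosis at that time. Opacity does not reveal the lipid involved, inflammation or fibrosis.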